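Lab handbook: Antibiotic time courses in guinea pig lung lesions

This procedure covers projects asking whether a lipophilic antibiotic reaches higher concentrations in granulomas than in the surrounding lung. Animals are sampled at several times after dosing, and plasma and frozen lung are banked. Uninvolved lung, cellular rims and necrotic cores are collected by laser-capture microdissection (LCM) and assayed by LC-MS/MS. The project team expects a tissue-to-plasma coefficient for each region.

1. **Reserve tissue for conventional homogenates from the same animals at every time point.** This step matters most. LCM can under-read tissues unequally, even reversing their order. Matrix-matched calibrators and internal standard enter at extraction, so they miss prior losses and unreleased drug.

2. **Homogenize every tissue type you can dissect by hand.** Trim lung away from lesions, because mixed tissue gives a misleading reference.

3. **Test stability in each matrix under actual handling conditions.** Limit time at room temperature to reduce degradation, but do not assume that speed restores recovery.

4. **Calculate f = LCM concentration / homogenate concentration for each tissue.** Use the geometric mean of per-animal ratios, with a confidence interval. Evidence across compounds is sparse, so never reuse another drug's factors. If the methods agree, skip correction.

5. **Fit both sample types together.** Use dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Predict homogenates as C and LCM samples as f × C. This keeps poor recovery from being read as poor penetration.

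6. **Divide raw LCM values by their tissue's f.** The lesion-to-lung ratio becomes the raw ratio × f(lung) / f(lesion). Propagate uncertainty from both factors, since both are estimates.

7. **Assign cores the cellular lesion factor.** They have no homogenate of their own, so label this an assumption and test whether other plausible factors change the conclusion.

8. **Plot both sample types by tissue and time, before and after correction.** A persistent pattern of disagreement suggests that a constant factor is inadequate.

9. **State what was scaled.** Mention that whole lesions and rims differ anatomically, which makes the reference imperfect. Without homogenates or equivalent recovery evidence, report where drug was detected, leave relative concentrations unresolved, and defer biological explanations.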